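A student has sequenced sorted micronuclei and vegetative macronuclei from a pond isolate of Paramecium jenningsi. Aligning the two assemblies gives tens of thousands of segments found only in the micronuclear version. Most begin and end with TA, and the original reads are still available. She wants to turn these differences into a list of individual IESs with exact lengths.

The calling rule follows from what excision leaves behind. One IES converts L–TA–x–TA–R into L–TA–R, where L and R are flanks and x is its interior.

Two neighbours with a retained spacer s convert L–TA–x–TA–s–TA–y–TA–R into L–TA–s–TA–R. If s is too short to anchor an alignment, only one gap appears. Cutting between the outermost TAs predicts L–TA–R, which is too short by |s| + 2 bases. An exact-junction filter therefore rejects two real elements.

To undo this, take rejected insertions, plus local assemblies at unexplained pileups of read-alignment ends. Search each germline segment for the somatic TA–s–TA, allowing |s| down to one. The resulting TA-bounded pieces measure |x| + 2 and |y| + 2. Each must reach about 26 bp, their sum must equal the net insertion, and deleting both must reproduce the somatic sequence. For example, elements of 28 and 46 bp around a three-base spacer give a 74 bp insertion, whereas the outer cut removes 79.

The logic does not establish an error rate, so check splits against reads spanning the spacer and outer junctions.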